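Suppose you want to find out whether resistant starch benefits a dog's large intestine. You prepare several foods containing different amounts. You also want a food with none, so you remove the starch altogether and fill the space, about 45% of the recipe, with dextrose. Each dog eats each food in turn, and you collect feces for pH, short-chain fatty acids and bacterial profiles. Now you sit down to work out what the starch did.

A fecal sample reflects how well the animal tolerated its food as well as what its bacteria fermented. Feed that much sugar and you may get diarrhea, probably because water follows sugar into the bowel. The pH goes up, the acids go down, and the community shifts. Beside that baseline, ordinary dog food looks like a powerful prebiotic.

So make your first table a clinical one, showing stool score, dry matter, intake and weight change for every diet. With one as liquid and five as hard, you want three and a half to four. Labs disagree on this effect, and no safe dextrose level is established, so let that table tell you whether it happened.

Next, divide wet acid concentrations by the dry matter fraction and compare each diet with every other. Do the starch foods cluster, leaving the control alone? Be suspicious. If the control dogs had diarrhea, no moisture correction repairs the comparison. Report the illness and analyze the tolerated foods separately. Across a narrow range of resistant starch, be prepared to find very little.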